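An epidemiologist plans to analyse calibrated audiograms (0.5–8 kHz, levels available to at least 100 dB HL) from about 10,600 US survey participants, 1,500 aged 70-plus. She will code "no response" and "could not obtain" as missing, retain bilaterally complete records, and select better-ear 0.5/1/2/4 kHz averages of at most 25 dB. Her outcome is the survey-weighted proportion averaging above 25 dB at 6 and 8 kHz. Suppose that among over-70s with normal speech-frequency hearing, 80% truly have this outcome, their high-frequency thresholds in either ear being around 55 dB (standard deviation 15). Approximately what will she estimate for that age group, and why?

If her estimate came out wrong despite good calibration and correct weights, I would look first at the missing-value rule. "No response" means that the threshold exceeds the audiometer's limit, so treating it as missing removes people because their hearing is poor. Requiring complete records in both ears lets one such value remove the whole person. That would lower the prevalence while leaving a dataset that looked perfectly clean.

The size of that loss depends on how close her selected group sits to the limit. With affected people's thresholds around 55 dB and a standard deviation of 15, a limit of 100 dB is three standard deviations away. Under a roughly normal distribution, about 0.1% of thresholds exceed it, so at most about 0.5% of cases would be lost across two frequencies in two ears. That takes 80% to 79.9%. Real tails may be heavier, particularly because of one-sided deafness, but even losing 5% of cases and no non-cases gives 76/96, or 79%. To reach 75%, she would have to lose a quarter of her cases. Non-responses will be commoner among over-70s as a whole, but mostly in people whom her speech-frequency criterion would exclude anyway.

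"Could not obtain" is the other unseen exit, since frailty or difficulty following the test might accompany poorer hearing. However, these failures remove both cases and non-cases, and they would have to be common and strongly tied to high-frequency loss among people with normal speech-frequency hearing. Nothing here suggests that.

She should estimate about 80%, with a downward bias probably under one percentage point and smaller than her sampling error, because this group's thresholds lie comfortably within the measurable range. The figure applies to over-70s with normal speech-frequency hearing, and she should label it with that denominator.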